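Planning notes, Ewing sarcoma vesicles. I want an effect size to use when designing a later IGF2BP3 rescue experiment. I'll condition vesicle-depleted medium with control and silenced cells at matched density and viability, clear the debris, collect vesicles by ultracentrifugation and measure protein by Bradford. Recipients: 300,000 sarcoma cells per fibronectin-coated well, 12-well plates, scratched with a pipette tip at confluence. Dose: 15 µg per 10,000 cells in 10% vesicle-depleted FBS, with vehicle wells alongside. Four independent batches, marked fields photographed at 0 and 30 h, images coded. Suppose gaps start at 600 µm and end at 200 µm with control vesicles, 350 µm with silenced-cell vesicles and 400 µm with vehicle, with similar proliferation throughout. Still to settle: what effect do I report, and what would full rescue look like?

Over 30 h, the gap closes by 400 µm with control vesicles, 250 µm with silenced-cell vesicles and 200 µm with vehicle. That is 67%, 42% and 33% closure. Proliferation is similar, so I can read the differences as migration.

Could the isolation itself produce this? Ultracentrifugation uses no precipitant, so there is none to carry over. Some non-vesicle protein will pellet, but both preparations come from the same medium, at matched cell density and viability, through the same spins, and are given at equal protein doses. Shared background might contribute to the 50 µm by which silenced-cell vesicles beat vehicle. To explain the further 150 µm, it would have to differ greatly between the preparations, and nothing in the procedure suggests that. The comparison stands.

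The main contrast is therefore 400 minus 250, or 150 µm. Relative to vehicle, control vesicles add 200 µm and silenced-cell vesicles add 50 µm, so silencing removes 75% of the added closure. Total closure falls by 37.5%, so any percentage needs its denominator stated.

I'll average fields within each batch and calculate the confidence interval from the four paired batch differences. Their standard deviation will guide the rescue sample size, allowing for the fact that a half rescue would be only 75 µm. That experiment will compare vesicles from control cells, silenced cells with empty vector and silenced cells expressing silencing-resistant IGF2BP3, at the same dose and with vehicle alongside.

The effect to report is 150 µm less closure at 30 h, or 25 percentage points, equal to a 75% loss of the stimulation above vehicle. Full rescue would recover that 150 µm and match the concurrent control, leaving a gap of about 200 µm, or 67% closure.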